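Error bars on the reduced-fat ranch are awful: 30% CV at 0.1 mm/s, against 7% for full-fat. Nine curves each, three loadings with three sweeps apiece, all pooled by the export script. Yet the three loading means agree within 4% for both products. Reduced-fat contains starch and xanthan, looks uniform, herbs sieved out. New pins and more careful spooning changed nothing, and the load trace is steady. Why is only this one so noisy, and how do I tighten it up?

The scatter is almost certainly between sweeps within each loading, and my bet is that friction falls with each, most after the first. Random 30% noise would leave your loading means varying by around 17%, so agreement within 4% suggests a repeatable pattern that the script is pooling as error. Each sweep measures a more worked sample, so they aren't replicates. The starch and xanthan structure probably has to break down before oil can coat the contact, whereas full-fat forms an oil film quickly.

Replot your existing 0.1 mm/s values by sweep number, then match the pattern:

- If friction starts high with each fresh loading and then falls, the sample is probably changing. Keep sweep one as the nearly intact dressing, since discarding it or adding a conditioning sweep can hide a real difference from full-fat. Cover the cell to rule out drying.
- If the drop happens only on new pins, that's surface conditioning, and you can discard that sweep.
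- If upward and downward sweeps differ, that's hysteresis, so analyse the directions separately.
- If there's no order, check the raw trace for start-up transients or stick-slip, and hold that speed for 30 to 60 seconds. Failing that, compare at 1 mm/s, though differences may be smaller there.

Then have the script average only same-numbered sweeps and calculate error bars across the three loadings, so n is 3. You may not need to rerun anything. Compare the dressings sweep by sweep, and report the percentage drop from first to third, since that change with rubbing could be a real difference between them.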